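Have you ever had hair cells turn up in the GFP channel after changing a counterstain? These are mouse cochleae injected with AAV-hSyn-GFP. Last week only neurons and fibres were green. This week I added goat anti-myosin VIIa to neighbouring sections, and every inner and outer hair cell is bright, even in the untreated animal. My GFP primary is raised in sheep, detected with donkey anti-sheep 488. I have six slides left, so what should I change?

Your anti-sheep secondary is almost certainly binding the goat anti-myosin VIIa. Sheep and goat IgG are so similar that secondaries against one generally recognise the other, which explains why the hair cells are green even without virus. Last week's neuronal pattern is the one to believe.

I'd switch to rabbit anti-myosin VIIa, typically at 1:200 to 1:500 overnight at 4°C, with a donkey anti-rabbit 647 cross-adsorbed against sheep. Keep the GFP staining as it was, and block in 5% donkey serum, avoiding goat serum. If you need to keep the goat primary, use chicken anti-GFP at about 1:1000 with donkey anti-chicken 488 instead. Buying another anti-sheep secondary is unlikely to help, and your anti-goat probably binds the sheep primary too.

The other possibility is bleed-through from a very bright myosin signal, particularly if you used a 555 or 568 secondary. You can check this without spending a slide. Image this week's untreated section with only the 488 laser on, collecting at roughly 500 to 540 nm. If the green disappears, sequential scanning with that window is all you need. If it stays, change the antibody. Autofluorescence is unlikely because the neighbouring sections were clean.

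Test the new combination on one injected slide before committing the rest, including an untreated section if you can spare one. Ring the sections separately with a hydrophobic pen, giving one the new pair, one the GFP stain alone, and one the goat primary with only the anti-sheep secondary. Green hair cells in that last section confirm the cross-reaction.

If you can't get another primary, stain for GFP alone and add far-red phalloidin and DAPI, which will identify hair cells by their bundles and position. Leave this week's slides out of any GFP scoring if the cross-reaction is confirmed.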